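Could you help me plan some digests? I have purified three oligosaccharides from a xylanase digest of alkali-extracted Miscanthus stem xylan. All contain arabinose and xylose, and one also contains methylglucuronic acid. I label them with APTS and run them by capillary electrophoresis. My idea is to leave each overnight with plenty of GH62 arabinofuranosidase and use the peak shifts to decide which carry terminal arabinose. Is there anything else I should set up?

Add a parallel digest with a GH51 arabinofuranosidase. A single α-1,3-arabinose can resist GH62 when the next xylose carries arabinose or methylglucuronic acid, even after a day with ample enzyme. GH51 can still remove it. With GH62 alone, you could score a fragment with two terminal arabinoses as having none.

1. List the candidate arrangements for each fragment. For every side chain, record its linkage, any capping sugar and whether either neighbouring xylose is substituted.
2. Write down your predictions. GH62 should remove isolated, uncapped arabinose. Where a neighbour is decorated, expect an unmoved peak and little or no free arabinose.
3. Divide each fragment into an untreated aliquot, a GH62 digest and a GH51 digest. Do the same with a substrate known to carry isolated arabinose, so that you can recognise inactive enzyme.
4. Read the digests together. Cleavage by both suggests isolated arabinose, and cleavage by GH51 alone suggests crowding. If neither works, arabinose may be capped or absent from that peak. Try a GH3 xylosidase known to remove xylose caps, bearing in mind that crowding might block it too.
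5. Check that each fully debranched product migrates with the expected linear standard. Your acidic fragment will also need a glucuronidase, and adjacent arabinose can block GH115, so try it after GH51.
6. Establish positions and linkages by tandem mass spectrometry or NMR, because resistance proves neither.

Judge every shift against the untreated aliquot. Branched fragments do not migrate by sugar count, so a ladder will not tell you how many residues were lost.

The evidence for this pattern is qualitative and rests on very few enzymes acting on short, alkali-treated grass fragments. Results from other labs are mixed, so first try your own pair on known isolated and adjacent substitutions.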